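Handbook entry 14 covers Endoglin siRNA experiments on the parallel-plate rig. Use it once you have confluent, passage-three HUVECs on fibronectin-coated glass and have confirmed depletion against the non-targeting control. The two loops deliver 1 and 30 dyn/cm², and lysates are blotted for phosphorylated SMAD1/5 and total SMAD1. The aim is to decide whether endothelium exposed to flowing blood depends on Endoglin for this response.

1. Keep all main slides, including static controls, unstarved in 20% serum. Customary 0.2% serum leaves BMP9/10 scarce, which can exaggerate the need for a ligand-capturing co-receptor.
2. Harvest at both 30 minutes and 24 hours, because adaptation changes the answer. Expect no detectable knockdown effect early and increased pSMAD1/5 late.
3. Compare siRNAs within each condition. Report a requirement only if signal loss persists in rich medium, since acute blunting in 0.2% serum cannot establish one.
4. Limit conclusions to cultures, because this pattern is unconfirmed in vessels.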